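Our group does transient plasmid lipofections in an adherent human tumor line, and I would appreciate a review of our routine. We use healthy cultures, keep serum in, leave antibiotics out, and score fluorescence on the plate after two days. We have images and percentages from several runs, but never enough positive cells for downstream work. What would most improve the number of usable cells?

The change I would test first is caspase inhibition. Nothing in your routine directly stops lipofection from inducing apoptosis, which can remove most of a susceptible culture. Scoring what remains on the plate conceals this.

Bring the growth medium to 100 µM Q-VD-OPh by diluting a 50 mM DMSO stock 1:500. After 20 minutes, add your complexes on top. Leave the drug there for both days, replenishing it whenever you change medium. You may get considerably more survivors, with a larger percentage expressing. If you need longer, rinse twice at 48 hours and continue without it.

This has been shown in very few lines, so check yours in triplicate beside vehicle-treated transfections and untransfected cells. Collect everything, including the supernatant, and count cells that are both fluorescent and dye-excluding. Test 10 and 30 µM too, and settle on the smallest fully effective dose.

Skip this if your downstream work concerns apoptosis or other caspase functions. Read signaling results carefully, as keeping a cell alive does not necessarily relieve its stress.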